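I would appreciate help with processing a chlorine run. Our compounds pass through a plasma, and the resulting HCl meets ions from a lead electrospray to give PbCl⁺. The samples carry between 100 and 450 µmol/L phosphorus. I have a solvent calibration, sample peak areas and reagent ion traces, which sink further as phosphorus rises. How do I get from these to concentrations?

First measure how much chlorine response survives, by injecting one standard at phosphorus levels spanning your samples. Divide each blank-corrected response by the phosphorus-free response to get S. Then divide each sample's apparent concentration by the matching S, and verify with spikes.

Scaling by the reagent traces would overcorrect, because they lose about three times as much as PbCl⁺ does. The likely, though unproven, reason is that they become PbH₂PO₄⁺, which can still exchange its phosphate for chloride. This tolerance requires a chloride-selective metal, and aqueous formation constants help identify one.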